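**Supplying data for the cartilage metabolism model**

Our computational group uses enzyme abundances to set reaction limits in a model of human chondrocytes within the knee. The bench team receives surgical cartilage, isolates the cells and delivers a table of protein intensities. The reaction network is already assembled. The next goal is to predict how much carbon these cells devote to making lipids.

These intensities come from cells that spend overnight in collagenase. If alive, they raise cholesterol synthesis enzymes severalfold, distorting the model's limits.

1. Treat fresh fragments with 0.1% paraformaldehyde for 2 hours at 4°C first, to arrest that response. Speed and translation inhibitors leave signaling and degradation active.
2. Rinse in PBS to remove fixative, then digest. Mild crosslinking still permits cell recovery and LC-MS/MS coverage of around 7,000 proteins.
3. Give the modelers these values, labeled as estimates, since agreement with an undigested proteome remains untested.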